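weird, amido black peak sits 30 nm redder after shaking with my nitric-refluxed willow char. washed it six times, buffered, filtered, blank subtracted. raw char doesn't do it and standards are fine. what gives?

My best bet is that the dye is binding to humic-like fragments made by the nitric reflux. These survive water washes and pass filters, and blank subtraction can't remove their effect on the dye. Add fresh dye to a char-only filtrate and scan it: a shift confirms that something leached is responsible.

1. If it shifts at the correct pH, suspect those fragments. Oxidize more gently, or try washing the char with 0.01 to 0.1 M NaOH until the brown color stops, then dilute HCl and water. Washing can change uptake, so treat the raw char likewise. Either way, recheck the spectrum.

2. If the filtrate's pH has dropped, the char has overwhelmed your buffer. Readjust and rescan, then strengthen the buffer if the peak returns.

3. If a little EDTA reverses the shift, it's metal complexation, though that's less likely after nitric acid.

Meanwhile, report the shift and withhold this char's adsorption percentage. Reading at the original peak probably overstates uptake, and the new peak is no fix because free and bound dye may absorb differently. If you need a number, use HPLC validated by spike recovery.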